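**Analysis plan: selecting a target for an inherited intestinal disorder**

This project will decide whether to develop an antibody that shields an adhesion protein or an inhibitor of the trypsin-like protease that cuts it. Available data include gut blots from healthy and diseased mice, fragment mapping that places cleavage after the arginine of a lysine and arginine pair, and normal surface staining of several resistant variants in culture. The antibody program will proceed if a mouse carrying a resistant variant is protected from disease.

**Allele selection.** The decision requires a variant that resists cutting and still functions. We will substitute glutamine for the P1 arginine, immediately before the cut, and retain the lysine. Replacing both may add little protection while causing null-like intestinal disease, which could make us abandon a valid target. Further changes will require evidence of substantial residual cleavage.

**Cell screening.** Variants that fail expression, localization, dimerization or resistance tests will be dropped. Passing will not count as evidence that the animal will be healthy.

**Protection in tissue.** Healthy, disease and knock-in disease samples will share one blot, since unrestrained protease in tissue can reveal cutting missed in culture. With r defined as cleaved divided by intact protein, we will report suppression as (r_disease − r_knockin) / (r_disease − r_healthy).

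**Qualification of the allele.** No rescue result will be interpreted before this step is complete. Otherwise normal homozygotes will be compared with wild-type, substrate-null and protease-null mice for survival, histology and tracer permeability. A profile like the substrate null will disqualify the line and leave the target question open. A profile like the protease null will suggest that normal cleavage is required, which would also caution against complete therapeutic blockade.

**Primary endpoint.** Rescue will be scored at an age when disease is evident and the allele's own defects have not appeared.

**Decision.** Rescue by a qualified allele will support the antibody. If rescue fails despite strong suppression, we will delete the protease in knock-in disease mice. Recovery with no further reduction in substrate cleavage will implicate another protease action and favor the inhibitor. We will also measure substrate abundance to detect loss unrelated to cutting.

**Limits.** The design preference derives from one protein and does not separate residue identity from the number of substitutions. Our single mutant may itself prove partly defective.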